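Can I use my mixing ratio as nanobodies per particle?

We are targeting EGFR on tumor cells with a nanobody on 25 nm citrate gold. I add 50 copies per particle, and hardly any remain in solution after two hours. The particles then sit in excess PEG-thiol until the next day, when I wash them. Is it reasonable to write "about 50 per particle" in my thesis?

Attach the nanobody through a sulfur-terminated PEG first, using a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C. Then coat and backfill, expecting nearer 25 per particle.

Your measurement precedes the risky step. Protein that adsorbed well, even below saturation, can drop beneath detection after prolonged excess thiol and washing. Not everyone finds this, so check both versions: strip the finished particles with DTT and hot SDS, quantify against matching gel standards, and report moles of nanobody per mole of particles.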